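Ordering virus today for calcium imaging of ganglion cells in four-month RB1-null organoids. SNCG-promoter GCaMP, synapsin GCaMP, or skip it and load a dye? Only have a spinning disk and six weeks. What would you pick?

I'd order synapsin GCaMP6s or jGCaMP8s as a ready-made AAV, in 7m8 if stocked, otherwise AAV2. Synapsin also labels amacrines, other neurons and possibly tumor cells, but expression is dependable. I'd skip SNCG: tumor-like cone precursors in RB1-null organoids can express the gene, so its promoter may label them too, and custom production could consume your six weeks.

The bigger risk is that few ganglion cells survive at four months.

1. This week, stain sister organoids for RBPMS and BRN3A, plus CRX to exclude cone-like cells, checking that it labels your tumor cells. If CRX-negative ganglion cells are scarce, use day 50 to 80 organoids if available.
2. On arrival, try 1e10 and 1e11 vector genomes per organoid in 50 to 100 µL overnight, then top up. Allow three to four weeks for expression.
3. Ganglion cells lie deep, and a spinning disk only reaches roughly 50 µm, so halve the organoids before infection and plate some on laminin for access.
4. Image at 5 to 10 Hz in oxygenated Ames' medium at 35 to 37°C, finishing with 40 mM KCl to confirm responsiveness.
5. Fix and stain for RBPMS, CRX and GFP together, keeping recorded cells that are RBPMS-positive and CRX-negative. Gridded dishes make matching much easier.

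Order Cal-520 AM today too. Loading cut pieces at 5 to 10 µM with 0.02% Pluronic for an hour lets you work out the imaging while you wait, and gives you a fallback if expression is weak at week four.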